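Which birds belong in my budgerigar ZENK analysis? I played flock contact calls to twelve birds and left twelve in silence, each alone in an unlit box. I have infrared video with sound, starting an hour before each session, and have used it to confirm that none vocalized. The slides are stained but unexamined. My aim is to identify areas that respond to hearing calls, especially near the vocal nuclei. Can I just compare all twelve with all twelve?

Limit your main comparison to birds that the video shows were awake, silent and nearly motionless. Calls may set budgerigars moving even without light, and movement induces ZENK right beside the vocal nuclei. Pooling everyone could put that tissue on your hearing map.

Get a colleague to count steps, hops and wing movements on muted, coded footage, including the hour beforehand. There is no validated threshold, so choose one from your resting controls now, while the slides are unseen, and apply it to both groups. Report how many fail, as the remainder may be unusually unresponsive.

Then check your numbers. If a fraction p passes and you need n, test about n/p altogether. Were only four of twelve to pass, eight listeners would take about twenty-four birds. Zebra finch losses can reach half or more, but the evidence is slight, so use your own rate.

Keep the movers as a separate group, and measure vocal nuclei and adjoining areas individually. A region responds to hearing if still listeners exceed still controls. Avoid simply masking movement areas, because some respond to sound as well.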